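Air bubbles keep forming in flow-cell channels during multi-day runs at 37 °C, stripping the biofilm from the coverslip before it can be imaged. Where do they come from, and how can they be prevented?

The usual source is dissolved air coming out of the medium as it warms, because gas is less soluble at 37 °C. Keep the reservoir at or slightly above the flow-cell temperature, equilibrate it overnight with a sterile vent filter, and never top up with cold medium. Fit a bubble trap just upstream of each channel, inside the warm zone.

The next suspect is low pressure, which draws air through fittings and encourages outgassing. Push medium through with the pump upstream, tighten the connectors, and keep the waste outlet slightly above the flow cell for gentle back pressure. Silicone tubing is also gas permeable, so shorten it or use a less permeable type, bearing in mind that this can reduce the biofilm's oxygen supply.

To locate the source, run sterile medium overnight. Small bubbles growing along warm tubing indicate outgassing, while a train starting at one joint indicates a leak. If they appear only after inoculation or bottle changes, they are probably entering during handling, so clamp the lines and join them liquid to liquid.

Prime for several hours at temperature and tap out any bubbles before inoculating. If the problem persists, add an inline membrane debubbler and tilt the outlet end upward so strays leave quickly. Run spare channels too, and avoid imaging areas a bubble has crossed.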